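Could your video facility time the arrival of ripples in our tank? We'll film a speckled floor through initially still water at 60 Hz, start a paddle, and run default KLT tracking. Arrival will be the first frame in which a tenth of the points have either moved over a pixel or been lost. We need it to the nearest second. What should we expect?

Once ripples arrive, the image will fill with similar, shifting distortions. Trackers can jump in such scenes, probably by confusing one feature with another. On open water that exaggerates velocity fluctuations, which is why we'd measure those with a 129-pixel window, one pyramid level and a loose error limit.

Your points may jump too, but ripples can only cause a jump once they are there. A correctly followed point, a mismatched point and a lost point all signal the same arrival, and you use nothing afterwards.

Expect a quiet baseline followed by a rise in moved or lost points. We'll keep the default 31-pixel window and three levels, and report when the count crosses your threshold.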